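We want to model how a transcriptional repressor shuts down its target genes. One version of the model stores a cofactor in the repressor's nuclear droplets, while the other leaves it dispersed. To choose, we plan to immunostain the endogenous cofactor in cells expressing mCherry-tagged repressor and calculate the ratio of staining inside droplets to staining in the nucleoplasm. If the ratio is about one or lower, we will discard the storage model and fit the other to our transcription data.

Staining intensity depends on both the amount of protein and how efficiently the antibody detects it in that place. After background subtraction, roughly:

staining ratio = concentration ratio × (droplet detection efficiency / nucleoplasmic detection efficiency).

Choosing a model from staining alone assumes that the last factor is one. Yet one p32 antibody detects an overexpressed fusion in nucleoplasm and misses its nuclear puncta. That observation is qualitative and unexplained, and supplies no correction factor for your cofactor.

To separate the terms, you need droplets known to contain the target. Co-express the repressor with a nuclear GFP-cofactor fusion that retains the epitopes. Apply your usual cofactor antibody and protocol, using a far-red secondary. Verify staining of the diffuse fusion, then locate droplets by GFP and look for antibody enrichment. Staining the repressor or tag would measure another antibody's efficiency.

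If staining follows GFP, a flat endogenous signal means no detectable enrichment and counts against storage. If the fusion stays outside, the antibody is unvalidated there. If staining misses green droplets, endogenous recruitment is undetermined. In either of those last two cases, keep both models.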